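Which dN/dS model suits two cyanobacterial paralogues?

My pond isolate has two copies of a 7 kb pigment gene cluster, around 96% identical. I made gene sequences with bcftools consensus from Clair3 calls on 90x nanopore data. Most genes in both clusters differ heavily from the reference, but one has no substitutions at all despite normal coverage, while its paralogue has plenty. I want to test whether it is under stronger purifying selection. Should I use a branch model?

A branch model may suit, but verify the input first. By default, bcftools consensus retains the reference base wherever nothing was called, so every missed SNP looks like conservation.

Your clusters are both long repeats and rich in variants. That combination can send reads to the opposite paralogue, producing split base counts that Clair3 passes over. Coverage can look fine because reads travel both ways, and successful calls nearby guarantee nothing.

Run samtools mpileup over both clusters and look for second alleles well above the level in single-copy genes, particularly ones matching the other paralogue. Try Medaka with the model for your basecaller as well. There is a little evidence that it recovers these sites, whereas agreement from most other callers means little.

What settles the matter is a separate sequence for each cluster, built from reads running well into unique DNA, preferably at both ends, or from a spanning de novo assembly. Count those reads and check that the split sites become uniform. Fit your model to these sequences, and leave out any gene you cannot resolve.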